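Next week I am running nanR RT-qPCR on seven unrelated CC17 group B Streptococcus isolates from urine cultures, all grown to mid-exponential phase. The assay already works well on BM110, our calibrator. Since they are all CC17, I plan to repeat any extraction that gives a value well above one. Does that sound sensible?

That rule would reject good samples, because you should expect about six of your seven to exceed BM110. Roughly 90% of CC17 isolates have the restriction-modification system SagCOH1II, whose methylation boosts nanR transcription. BM110 lacks this barrier to incoming DNA, which makes it easy to transform but leaves nanR as low as deleting the system would. Screen your isolates for the intact system, add a confirmed carrier control, and judge each against the control matching its status. Natural noncarriers are poorly characterized, so check that any you find really resemble BM110.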